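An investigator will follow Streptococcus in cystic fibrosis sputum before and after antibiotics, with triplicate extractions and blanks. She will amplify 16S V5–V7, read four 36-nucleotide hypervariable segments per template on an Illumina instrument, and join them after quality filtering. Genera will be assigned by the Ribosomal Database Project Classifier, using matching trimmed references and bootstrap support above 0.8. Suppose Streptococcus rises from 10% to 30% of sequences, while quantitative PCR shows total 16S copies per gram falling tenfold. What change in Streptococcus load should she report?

Load is the product of the Streptococcus fraction and the total bacterial signal. If the starting total is N copies per gram, Streptococcus begins at 0.10 × N and ends at 0.30 × 0.1N, or 0.03N. The ratio of after to before is therefore 0.3.

One concern is that short reads could be confidently assigned to the wrong genus, since bootstrap support measures consistency and does not guarantee accuracy. However, the joined segments supply 144 nucleotides chosen for their variability, the references are trimmed to match, and Streptococcus is well represented and readily distinguished from the other common sputum genera. To turn the decline into no change, the true final fraction would have to be 100%, or the true starting fraction only 3%, meaning that 70% of the initial Streptococcus calls were wrong while the later ones were right. Error on that scale is implausible. Species identification would be doubtful, but she does not need it, and a constant proportional bias would largely cancel between the two samples.

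A second concern is that DNA from killed bacteria can persist in sputum. This could make the fall in living cells larger than the fall in gene copies, so it affects the wording of the result, while leaving the calculation intact. The tenfold drop in total copies also shows that much of the DNA has been cleared.

She should report that Streptococcus load fell by about 70%, or roughly 3.3-fold (0.5 log10), measured as estimated 16S copies per gram of sputum. Its relative abundance tripled because the rest of the community fell much further, from 0.90N to 0.07N, or about thirteenfold.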